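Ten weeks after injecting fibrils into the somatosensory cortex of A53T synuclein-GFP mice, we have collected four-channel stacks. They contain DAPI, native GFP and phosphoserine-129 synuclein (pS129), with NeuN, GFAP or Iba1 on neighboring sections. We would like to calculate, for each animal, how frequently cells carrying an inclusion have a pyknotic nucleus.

Each inclusion arises as tagged synuclein condenses. A small fraction, q, lacks pS129, often in dying cells. With pyknosis rates a for negatives and b for positives, the overall frequency is qa + (1 − q)b. Selecting on pS129 returns b, falling short by q(a − b). These values are poorly established, so measure them by identifying inclusions from GFP shape and brightness, then reading pS129.

Hosts also accumulate according to their lifespan. Astrocytes persist for months and neurons for about a week, so report each separately, or survivors will mask neuronal death.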